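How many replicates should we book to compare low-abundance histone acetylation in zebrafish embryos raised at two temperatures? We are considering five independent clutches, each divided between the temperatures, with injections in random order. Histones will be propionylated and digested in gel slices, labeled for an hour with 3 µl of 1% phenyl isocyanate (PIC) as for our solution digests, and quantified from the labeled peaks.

Variation between clutches is the usual worry, but dividing each one between temperatures allows for that. Before counting replicates, though, notice that a reaction tuned for one preparation is being asked to work on another. Extracts can carry traces of the material they came from, which may soak up reagent, and an assay that counts only the product then sees only part of the sample.

Your recipe under-labels histone peptides recovered from gels, possibly for that reason. I would suspect it in embryos too until you have checked. Faint acetylated peaks could become missing values, and a real temperature effect could go unseen. More clutches would just repeat the loss, and a variance estimated under those conditions could mislead you about how many you need.

So book a pilot first, on surplus embryos taken through the gel. Extract without formic acid and bring the peptides to 10 µl at pH 8.5. In a fume hood, add 3 µl of freshly made 5% (v/v) PIC in acetonitrile, then hold at 37 °C for 90 minutes. Make both changes, as there is no assurance that time alone is enough. Search with PIC (+119.0371 Da) as variable, and compare labeled area over labeled plus unlabeled area for several abundant peptides. Once little unlabeled signal remains, use the scatter in your faintest marks to decide whether five clutches will do.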